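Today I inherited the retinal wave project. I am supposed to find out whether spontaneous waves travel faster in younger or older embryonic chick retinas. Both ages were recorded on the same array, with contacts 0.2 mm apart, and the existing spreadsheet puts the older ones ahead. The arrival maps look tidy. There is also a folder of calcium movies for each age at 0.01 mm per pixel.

I need to know whether that lead survives finer sampling. If older retinas have more ragged fronts, the array will blend arrival-time gradients that point different ways. The blended gradient is smaller, so its inverse, speed, is larger. The slower age could come out ahead on the very same hardware. Tidy maps cannot reassure me, because blending also tidies them.

I will start with steady portions of the movies and bin them to 0.02, 0.05, 0.1, and 0.2 mm. At every spacing, including the original, I will detect onsets from scratch and group them into waves. Arrival times T give me v = 1/|∇T|, and phase optical-flow vectors u at onset give me planarity, ‖Σu‖/Σ‖u‖. I will graph both against spacing for each age, alongside wave counts and intervals, and then try another onset detector.

If the older retinas stay ahead as pixels shrink, I can trust the ordering. If the ages trade places, I will write that it depends on scale. Calcium is slow and indirect, so I will compare it with the array at 0.2 mm without treating it as ground truth.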